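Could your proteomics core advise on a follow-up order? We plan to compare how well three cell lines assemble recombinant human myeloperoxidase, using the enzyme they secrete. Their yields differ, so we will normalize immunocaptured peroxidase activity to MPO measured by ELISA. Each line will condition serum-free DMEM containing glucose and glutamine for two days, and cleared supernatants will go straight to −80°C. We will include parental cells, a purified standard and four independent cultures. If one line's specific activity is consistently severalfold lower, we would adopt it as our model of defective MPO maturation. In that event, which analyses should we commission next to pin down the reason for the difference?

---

Does low activity per unit of MPO have to mean poor assembly? I need to consider what happens between secretion and freezing. The enzyme spends up to two days in warm medium rich in chloride. Cells and medium components can both generate hydrogen peroxide. There is no serum, and you list no pyruvate, which would scavenge it. MPO can use that peroxide to make hypochlorous acid, and turnover can damage its own heme and protein. Amino acids in DMEM should trap much of the released oxidant, but may not protect the active site.

Would the ELISA still count damaged enzyme? Quite possibly. A line that releases more peroxide, or clears less, could then look defective despite assembling MPO normally. Different yields could also change the exposure per enzyme molecule.

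Do the controls exclude this? Four cultures would simply reproduce it. Parental cells reveal background activity, and a fresh standard never experiences the incubation. What about soluble inhibitors or freezing? Washing after capture should remove reversible inhibitors, and all samples are frozen alike, so those concern me less.

Would heme content or precursor processing settle it? Heme that was destroyed can resemble heme that was never inserted. Secreted MPO is also often an unprocessed yet active precursor. Neither measurement alone would establish a maturation defect.

I consider inactivation after secretion a serious possibility, though unproven. I would first commission LC-MS/MS peptide mapping of captured MPO from all three lines and the standard. Ask for methionine and tryptophan oxidation, and especially chlorotyrosine, which points to enzyme that was once active. Pair that with repeat cultures with and without catalase throughout conditioning, measuring specific activity again. If catalase restores activity and reduces those modifications, the line is probably damaging properly made enzyme. Only if the deficit persists without excess oxidation would I order heme occupancy and covalent linkage analyses and consider it a maturation model.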